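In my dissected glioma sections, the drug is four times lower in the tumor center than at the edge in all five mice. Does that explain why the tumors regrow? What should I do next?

It could contribute, but it doesn't yet explain regrowth. A fourfold gradient in all five mice is reproducible, but what matters is whether viable cells get enough drug. Gliomas often regrow from the infiltrating margin, where an intact blood-brain barrier can keep exposure below that at the leaky tumor edge.

The likeliest reason for the low center is necrosis, followed by poor perfusion of living tumor. Start with H&E on adjacent sections, then add Ki-67, CD31 and a marker of target inhibition. If the center is mostly dead, its concentration matters little.

If you used laser capture, unequal drug recovery could also create a gradient, and standards added at extraction won't reveal it. Before interpreting the ratio, check center and edge against hand-dissected homogenates from the same tumors, and correct each separately if needed.

Next, dissect viable core, rim, invaded brain and contralateral brain separately, with the same recovery check. Compare unbound concentrations, estimated using equilibrium dialysis, with the unbound concentration that works in culture. Include peak and trough times, since the center may simply fill more slowly, and check hemoglobin, because residual blood can inflate the rim value.

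Finally, collect three to five mice at the end of treatment and again at early regrowth, giving EdU two hours beforehand. Proliferation in regions with little drug and an uninhibited target supports a delivery problem, so test a higher tolerated dose or local delivery. Proliferation despite target inhibition points to resistance and favors a combination.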